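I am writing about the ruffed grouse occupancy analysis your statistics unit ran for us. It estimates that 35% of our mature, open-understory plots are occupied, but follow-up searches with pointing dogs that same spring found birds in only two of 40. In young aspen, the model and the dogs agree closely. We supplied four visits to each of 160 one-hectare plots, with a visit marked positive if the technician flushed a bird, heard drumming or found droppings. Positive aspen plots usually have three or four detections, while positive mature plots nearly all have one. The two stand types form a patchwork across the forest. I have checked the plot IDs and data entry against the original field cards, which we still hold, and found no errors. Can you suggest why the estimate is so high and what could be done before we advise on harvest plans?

My best bet is that drumming from neighbouring aspen was credited to mature plots. Drumming can carry 200 metres or more, while the centre of a one-hectare plot is only about 50 metres from its edge. A standard occupancy model assumes no false positives, so one misplaced bird, or leftover winter droppings, makes a plot occupied. If detection was allowed to vary by stand type, all those single records would also suggest that grouse are hard to find in mature forest, leading the model to count some blank plots as occupied too.

The next possibility is that birds occasionally pass through, perhaps to feed, leaving droppings or being flushed. The 35% would then describe use at some point in spring, while the dogs measured presence on one day. The dogs could also have missed birds that ran or flushed early in open cover, though that is unlikely to explain two plots against an expected 14.

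Your field cards are the quickest test. Have each detection re-entered as a flush, drumming or droppings, and graded by fixed rules. Confident flushes inside the plot and unmistakably fresh grouse droppings count as confirmed, while drumming and other droppings are uncertain. Then compare evidence types by stand and distance to aspen. Mostly drumming-only records near aspen would point to sound carrying across boundaries. Mostly flushes and fresh droppings would suggest real but occasional use. Check also whether one technician supplied most of the single records.

Then ask for a false-positive occupancy model giving each evidence type its own true and false detection probabilities, with detection varying by stand type. Confirmed records, including dog finds, fix a plot as occupied, which lets the model separate the two rates without discarding drumming. Confirmations are assumed never wrong, so rerun with all droppings graded uncertain. As a cross-check, or if the rates are poorly estimated, refit the standard model using only flushes and fresh droppings. If drumming is responsible, the mature estimate should fall towards the dogs' 5%. Should the cards not distinguish evidence types, resurvey a subset next spring, recording each separately and counting drummers only when located inside the plot.

Meanwhile, I would keep the 35% out of the harvest advice. The aspen result is supported by both methods, but two of 40 is itself imprecise, with a 95% interval of roughly 1% to 17%.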